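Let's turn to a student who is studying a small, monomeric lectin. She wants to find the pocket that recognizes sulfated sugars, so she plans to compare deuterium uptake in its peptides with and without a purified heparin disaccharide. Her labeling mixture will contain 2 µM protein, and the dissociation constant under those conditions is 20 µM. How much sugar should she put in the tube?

She should use a large excess, about 400 µM during labeling. Free ligand at twenty times the dissociation constant fills roughly 95% of sites. When would that backfire? With long heparin, several proteins crowd onto each chain, which can spread protection everywhere and make peptides disappear. There you would start with about five proteins per chain. But her disaccharide has no room for a crowd, so she saturates and compares with free protein as usual. Reports on heparin are mixed, so always check coverage and peak shapes in your first deuterated run.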